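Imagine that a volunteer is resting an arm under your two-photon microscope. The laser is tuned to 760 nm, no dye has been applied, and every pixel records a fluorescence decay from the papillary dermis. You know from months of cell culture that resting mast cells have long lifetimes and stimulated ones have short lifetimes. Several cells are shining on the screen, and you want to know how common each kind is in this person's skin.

You will be tempted to count what shines. After all, in unsensitized cultures the long-lifetime cells were the easy ones to see. But in living skin the ranking turns over, and the short-lifetime cells are brighter by a factor of about 2.6. Nobody knows why. Unless you arrange the measurement around the faint, long-lifetime cells, you are likely to undercount them.

So first, go looking for them. Focus 80 to 120 micrometers down, beside the capillary loops, and find granular cells about ten micrometers across. Wherever the collagen second-harmonic image shows a gap, check for a dim, round occupant.

Second, sort what you find. Fit two exponentials, multiply each lifetime by its amplitude, add the products, and divide by the summed amplitudes. Provisionally call values above 1,000 picoseconds long and those below 800 short. Look at your distribution, though, because in allergic skin the long group can slip just under 1,000. Use size, shape and granularity too. Elastin appears near 1,600 picoseconds, and other immune cells overlap with our targets.

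Third, and most importantly, let the faint group set the clock. Take pilot counts from both groups at the same depth and the same safe power. Divide the photons you need by the binned photons the faint group delivered, and multiply by your pilot time. Expect almost three times what the bright group would require. Set your detection threshold for the faint group as well, and leave the power alone, since signal varies with its square.

Fourth, test yourself. Scan some fields again, for longer and with a lower threshold. If the long-lifetime fraction goes up, you had been overlooking cells.

The evidence for this brightness ratio is narrow, so remeasure it for your instrument and for other wavelengths, body sites or darker skin. When you write up, call these lifetime groups, because their activation states in tissue remain unproven.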